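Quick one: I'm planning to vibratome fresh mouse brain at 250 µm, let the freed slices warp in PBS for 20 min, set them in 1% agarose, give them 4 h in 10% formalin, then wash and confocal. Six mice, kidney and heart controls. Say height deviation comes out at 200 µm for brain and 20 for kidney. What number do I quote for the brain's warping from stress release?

Quote 200 µm, as the mean height deviation of released brain slices, with the spread across your six mice and the kidney's 20 µm beside it. Average the slices within each animal first, so that n is six.

The thing I'd ask is whether embedding and fixation could have created that shape, since formalin can shrink and distort tissue. To matter, they would have to bend the slices by a good fraction of 200 µm. But your slices do their warping while fresh, and the agarose has set around them before they meet any fixative, so the shape is supported while it is cross-linked. Four hours in formalin, with no dehydration afterwards, should change dimensions by roughly a few percent, and fairly evenly, because fixative gets through a 250 µm slice quickly from both faces. That would shift a 200 µm deviation by something like 10 µm. The kidney also goes through the same cutting, transfer, embedding and fixation and comes out nearly flat, which argues against the procedure producing much warping itself.

I wouldn't subtract the kidney value and report 180 µm. It shows how flat a low-stress tissue reads in your hands, but kidney has its own stiffness and surface texture, and those small irregularities don't simply add to a large bend. With a tenfold difference, subtracting wouldn't alter the conclusion anyway.

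You could write: "Brain slices 250 µm thick showed a height deviation of 200 µm after 20 min of free relaxation in PBS, compared with 20 µm for kidney." Add the standard deviations and the heart value, and keep the thickness and timing in that sentence, because the amount of warping depends on both.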